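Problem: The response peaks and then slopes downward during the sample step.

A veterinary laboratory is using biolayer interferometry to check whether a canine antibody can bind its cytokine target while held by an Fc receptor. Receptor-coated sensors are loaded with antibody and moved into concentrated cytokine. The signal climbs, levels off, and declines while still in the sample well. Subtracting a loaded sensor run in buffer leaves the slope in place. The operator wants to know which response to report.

Possible cause: Target binding may accelerate the antibody's release from the receptor. The buffer sensor tracks only free antibody and therefore understates the loss. Because the antibody often contributes far more signal than its target, modest shedding can flatten or reverse the curve.

Diagnosis: Load sensors to the same level and compare the highest cytokine concentration with buffer and a nonbinding protein. Include cytokine against an irrelevant antibody. Continue well beyond the peak; five to ten minutes can be enough on Fc receptors. Overlay the raw data. Suspect induced release when only the specific combination declines more steeply than the buffer control, whether or not the traces cross.

Remedy: Measure cytokine binding with the antibody covalently linked to amine-reactive sensors. Do not report the peak as equilibrium or trim away the decline, even if the reference is steady. Brief exposures to dilute cytokine lessen the distortion but may never reach equilibrium.

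Caution: Evidence for this behavior on Fc receptors is sparse, and the mechanism is unproven. Confirm it with these controls for each antibody and target.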